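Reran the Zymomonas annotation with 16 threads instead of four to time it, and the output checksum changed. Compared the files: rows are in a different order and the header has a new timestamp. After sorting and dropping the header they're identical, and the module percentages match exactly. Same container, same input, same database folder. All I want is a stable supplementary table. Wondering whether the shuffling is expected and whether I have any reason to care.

Yes, the shuffling is expected, and you have no reason to worry. Parallel jobs finish in varying order, and the timestamp alone would change the checksum. Your sorted comparison shows the annotations are identical.

For a stable supplementary table, script these steps:

1. Drop the timestamp line, keeping the column names.
2. Sort the data rows with `LC_ALL=C sort`, so the order doesn't depend on the machine's locale, and put the column names back on top.
3. Save as TSV and checksum that file, since resaving in Excel can change the bytes.

Record the container version and database release in the legend, and use whichever thread count was faster.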